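When does a failed mutant prove that something is necessary? Replacing every aromatic residue in TDP43's disordered segments prevents droplets and impairs RNA splicing, suggesting that splicing needs droplets. However, two tryptophans assist splicing independently. Replace just the phenylalanines, and droplets vanish while splicing largely survives. A defect can be assigned to one lost property only if the other relevant properties remain.

**Exercise**

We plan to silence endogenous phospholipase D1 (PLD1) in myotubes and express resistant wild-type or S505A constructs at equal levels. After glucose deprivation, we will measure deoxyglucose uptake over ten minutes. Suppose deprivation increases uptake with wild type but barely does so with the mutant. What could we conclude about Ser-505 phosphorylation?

**Solution**

The inference rests on a single variant whose remaining abilities are unmeasured. Because different functions draw on the same structure, such a variant may lack several, and the intended one gets blamed for everything.

Alanine corresponds to the wholesale aromatic replacement, phosphorylation to droplets, and uptake to splicing. Basal lipase activity is the counterpart of the tryptophans' separate contribution. The result might show only that uptake needs working PLD1, so it cannot establish a need for phosphorylation.

Unlike in TDP43, the better mutant is not the smaller change. Alanine at Ser-505 reportedly destroys basal activity, while the bulkier glutamine preserves it and blocks phosphorylation. This is a thinly documented fact with no known explanation.

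Repeat with S505Q, first confirming that its unstimulated lipase activity, minus empty-vector background, matches wild type. Include catalytically inactive PLD1 to show what complete failure does to uptake. At an untested serine, construct alanine and glutamine together and select on basal activity before viewing stimulated results.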